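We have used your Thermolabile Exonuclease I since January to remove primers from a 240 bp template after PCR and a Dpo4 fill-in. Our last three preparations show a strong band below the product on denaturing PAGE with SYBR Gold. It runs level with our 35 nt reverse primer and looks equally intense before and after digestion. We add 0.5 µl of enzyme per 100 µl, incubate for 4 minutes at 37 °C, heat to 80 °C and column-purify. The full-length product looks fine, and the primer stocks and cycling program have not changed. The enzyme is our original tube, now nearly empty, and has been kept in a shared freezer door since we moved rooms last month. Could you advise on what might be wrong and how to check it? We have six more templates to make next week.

The enzyme has most likely lost activity. Repeated warming in a freezer door is hard on a thermolabile protein, and an unchanged primer band suggests almost no digestion. I would order a fresh tube now and keep it in a cold block at the back of a −20 °C freezer.

You can confirm this in an afternoon. Incubate about 10 pmol of reverse primer in 10 µl of the recommended buffer with no enzyme, 1 µl of old enzyme or 1 µl of fresh enzyme, for 10 minutes at 37 °C. Set up the same three with aliquots of your undigested fill-in reaction, then heat-inactivate and run everything on denaturing PAGE without column purification. If only the fresh enzyme clears the band, you have your answer.

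The next possibility is that your conditions are marginal, since 0.5 µl per 100 µl for four minutes leaves little reserve. If the old enzyme works in this more generous test, use 2 µl per 100 µl for 20 to 30 minutes. Make sure the reaction has cooled to 37 °C before adding it, because a tube still warm from the Dpo4 step can inactivate it.

If fresh enzyme clears the primer in buffer but not in your reaction, the primer is probably annealed to something, or the mixture is inhibitory. Exonuclease I needs a free, single-stranded 3′ end. Column-purify an aliquot and digest it in the recommended buffer. If the band survives that too, remove it by native PAGE purification.

For next week, take one template through with fresh enzyme and the longer digestion before committing the other five. With this much leftover primer, column-purify straight after the fill-in and digest in the recommended buffer. Otherwise Dpo4, which is still active at 37 °C, can extend the primers into dimers that resist digestion and show as new bands between primer and product.

Should the replacement be delayed, standard Exonuclease I also works, but use the column to remove it, as its 20 minute inactivation at 80 °C could partly melt your template. Your three existing preparations can probably be rescued by redigesting and repurifying them.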